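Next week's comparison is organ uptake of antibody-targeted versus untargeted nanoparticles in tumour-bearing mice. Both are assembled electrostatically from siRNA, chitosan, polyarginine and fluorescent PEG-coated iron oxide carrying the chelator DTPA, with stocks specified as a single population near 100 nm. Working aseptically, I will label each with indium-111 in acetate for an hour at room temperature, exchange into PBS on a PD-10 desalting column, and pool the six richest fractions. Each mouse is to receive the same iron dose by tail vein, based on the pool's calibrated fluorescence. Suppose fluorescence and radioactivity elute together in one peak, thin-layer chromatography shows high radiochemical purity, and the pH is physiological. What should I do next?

Those results would tell us that the indium is bound, but we need to ask what it is bound to. Both the dye and the DTPA sit on the iron oxide, and a PD-10 column sends essentially everything above a few kilodaltons into the same early peak. Intact particles, released iron oxide and small aggregates could therefore all give coincident signals and clean chromatography. Free indium is a lesser worry, since we have measured little of it and DTPA generally holds it well enough for a short distribution study.

The buffer change matters more. Chitosan's amines have a pKa near 6.5, so they are mostly charged in acidic acetate but only about a tenth charged at pH 7.4, where chitosan is also poorly soluble. PBS additionally screens charge beyond about a nanometre, and phosphate can bridge polycations. We would thus weaken both the attraction holding each particle together and the repulsion keeping neighbours apart. Polyarginine stays charged and PEG offers steric protection, so the particles may survive, but the stock specification cannot establish that.

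Would a change in size distort the comparison? Clumps several micrometres across lodge in the lungs, the first capillary bed after the tail vein, and can harm the mouse, while smaller ones go mainly to liver and spleen. Antibody changes the surface, so the two preparations might clump differently and mimic a targeting effect. Matching iron by fluorescence is reasonable for dispersed particles, but would not correct for this.

Our next step should be to size an aliquot of each final PBS pool by dynamic light scattering, alongside its stock, at the injection concentration and after the expected wait before dosing. Aggregation is a credible risk, though far from certain, and a run with nonradioactive indium this week would give us early warning. We should inject only if both pools remain a single population near 100 nm, and otherwise reformulate before using any mice.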